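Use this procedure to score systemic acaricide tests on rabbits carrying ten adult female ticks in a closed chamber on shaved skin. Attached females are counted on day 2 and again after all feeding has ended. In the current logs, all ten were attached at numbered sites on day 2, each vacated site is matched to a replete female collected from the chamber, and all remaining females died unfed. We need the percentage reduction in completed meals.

Subtraction fails when feeders go unseen, attach late or leave without engorging. These logs account for every female and match each departure to a completed meal, so subtract as usual.

1. Take each rabbit's final count from its day 2 count, because that difference equals its replete females.
2. Average the differences to get C for controls and T for treated rabbits, since the rabbit is the replicate.
3. Report 100 × (C − T) / C alongside the individual counts, so that any poorly protected rabbit is visible.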